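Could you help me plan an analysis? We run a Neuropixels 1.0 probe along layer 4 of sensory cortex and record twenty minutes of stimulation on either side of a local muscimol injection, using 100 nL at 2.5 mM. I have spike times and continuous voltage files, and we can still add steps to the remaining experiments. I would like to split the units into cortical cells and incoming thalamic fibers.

Most people would first search for units whose rates held steady. That can miss real axons, whose firing may drop about 80%.

Start with all-channel spike averages instead. Shortlist units whose sharp spike precedes a slow peak exceeding 1 ms and covering over 10 channels. Then divide each rate under muscimol by its baseline. Where cortex is nearly silent, expect roughly 0.2 for axons and 0.02 for their neighbors, with wide scatter. Not every lab sees this, so test your shortlist by finishing with thalamic inactivation, which should extinguish the surviving spikes.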